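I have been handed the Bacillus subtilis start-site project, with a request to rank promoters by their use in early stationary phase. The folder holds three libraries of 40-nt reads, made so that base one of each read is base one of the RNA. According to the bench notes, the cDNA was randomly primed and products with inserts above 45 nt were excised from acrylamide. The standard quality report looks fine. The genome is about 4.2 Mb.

First I must search the raw reads for the 3′ adapter and plot where it begins. Excising a band sets no firm lower limit, so as many as half the reads might run into adapter, and the standard report can overlook a custom primer tail. Aligning them end-to-end as they stand would push promoters with short products down my ranking.

I will trim only the 3′ side, note each insert length, and align trimmed and untouched reads alike. Whatever fails gets an exact prefix search, one base shorter each round, with matches set aside as they appear. Chance hits number about 2G/4^k for genome size G and prefix length k, or 0.03 at 14 nt here. I will start with that floor and test it on shuffled reads.

Each read adds 1/n to the 5′ position and strand of its n best locations, with a unique-only tally alongside. Full-length reads, short inserts followed by adapter, and other rescues get separate rankings, since different promoters may lead each. Finally, the mapping gain should roughly equal the mappable adapter-bearing reads, and recovered ends should cluster at known starts.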